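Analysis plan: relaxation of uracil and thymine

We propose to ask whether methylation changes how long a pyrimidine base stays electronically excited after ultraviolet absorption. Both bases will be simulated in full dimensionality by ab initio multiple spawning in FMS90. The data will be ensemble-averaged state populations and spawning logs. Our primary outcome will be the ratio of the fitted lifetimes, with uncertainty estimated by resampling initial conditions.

A hasty comparison could credit methylation with a delay caused by missing basis functions, especially if the highest omax were assumed to be the best converged. FMS90 demands parent overlap greater than omax at spawning and overlap with existing functions smaller than omax after back-propagation. Values of 0.9 and 0.1 therefore each exclude useful spawns and retard transfer in a two-dimensional butatriene cation model. Although this is not established for full-dimensional molecules, we will avoid both extremes.

Each base will start with omax at 0.6 and poptospawn at 0.01. We will decrease the coupling threshold csthresh until its populations are stable, giving this priority because its influence can exceed that of omax.

A subset of initial conditions for each base will then be duplicated at an omax of 0.4. We will examine populations and accepted and rejected spawn counts, as norm and energy conservation cannot expose omissions. Any discrepancy will be confirmed with additional initial conditions, after which we will try reducing omax for parent-overlap failures or increasing it for redundancy failures. Where populations agree, the 0.6 runs will supply the lifetime ratio.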